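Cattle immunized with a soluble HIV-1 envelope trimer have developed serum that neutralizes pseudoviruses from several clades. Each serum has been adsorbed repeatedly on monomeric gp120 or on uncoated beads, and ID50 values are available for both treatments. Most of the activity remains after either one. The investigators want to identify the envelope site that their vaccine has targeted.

Most people would first divide control ID50 by adsorbed ID50 and discard the N332 supersite when the ratio is below two. Consider what produces that number.

Assume that antibody activities add. Let f be the fraction directed at the supersite, and b the share of that fraction captured by gp120. If nothing else neutralizing is removed, then

adsorption ratio = 1 / (1 − fb).

A ratio near one therefore means that either f or b is small. Trimer preference or different glycans on recombinant protein could shrink b even when f is large.

Now let k be the share of supersite activity lost when the pseudovirus lacks a glycan. Then

parent ID50 / knockout ID50 = 1 / (1 − fk).

Because b has disappeared, measure this ratio regardless of adsorption. Neighboring glycans can compensate and keep k small, so use both single and double knockouts, and require losses in more than three backgrounds. Mutations may also change conformation, so proof requires isolated antibodies.

Poor depletion affects anywhere from none to roughly half of N332-dependent broad human plasmas, depending on the laboratory. Compare both ratios per cow to learn whether it occurs here.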